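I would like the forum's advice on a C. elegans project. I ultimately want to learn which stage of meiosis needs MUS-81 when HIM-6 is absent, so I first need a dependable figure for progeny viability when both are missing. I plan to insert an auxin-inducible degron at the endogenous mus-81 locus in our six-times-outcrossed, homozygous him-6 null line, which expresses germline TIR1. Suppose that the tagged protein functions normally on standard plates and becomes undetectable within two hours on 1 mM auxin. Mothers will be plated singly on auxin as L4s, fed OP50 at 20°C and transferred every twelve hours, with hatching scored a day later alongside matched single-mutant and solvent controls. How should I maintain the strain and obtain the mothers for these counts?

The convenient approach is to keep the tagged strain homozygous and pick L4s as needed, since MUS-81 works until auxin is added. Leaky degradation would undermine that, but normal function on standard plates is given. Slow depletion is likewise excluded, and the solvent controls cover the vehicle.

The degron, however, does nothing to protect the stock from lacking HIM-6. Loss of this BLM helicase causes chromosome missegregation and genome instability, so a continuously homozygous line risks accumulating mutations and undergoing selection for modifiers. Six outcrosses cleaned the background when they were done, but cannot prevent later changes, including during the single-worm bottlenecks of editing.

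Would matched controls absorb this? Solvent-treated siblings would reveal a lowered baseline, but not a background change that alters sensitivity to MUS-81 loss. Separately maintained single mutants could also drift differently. The question is whether that risk needs anything more than limiting passage. Drift accumulates over generations, so a stock frozen soon after editing and used shortly after thawing has little opportunity for it. Nor is there a sterile or lethal genotype to shelter. The him-6 homozygotes are fertile, and MUS-81 works until treatment, so the double deficiency never exists in the maintained stock. A balancer would add crosses and new genetic background with little to gain.

The strain should therefore be kept homozygous for him-6, the degron and TIR1 on standard plates without auxin at 20°C. Mothers can be picked directly as well-fed L4 hermaphrodites, with siblings assigned randomly to auxin or solvent and the single-mutant controls handled alike.

Two precautions suffice. Freeze the verified line and its controls promptly, returning to those stocks every few generations. Also report each twelve-hour interval separately, because the earliest embryos come from nuclei that may have passed through early prophase before depletion, making the later intervals the better estimate. This maintenance scheme is very likely to give dependable counts, although the size of the viability drop must be measured.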